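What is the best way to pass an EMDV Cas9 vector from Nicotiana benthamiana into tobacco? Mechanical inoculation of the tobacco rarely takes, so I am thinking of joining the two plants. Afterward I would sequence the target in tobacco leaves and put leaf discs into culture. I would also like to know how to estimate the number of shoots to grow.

The usual approach puts tobacco on top as a phloem sink, but that yields roughly a third of the editing you get with tobacco underneath, probably because infection is less extensive. Use tobacco as the rootstock, keeping its side buds. Add an N. benthamiana scion, heal for seven days, and inoculate the scion. Support for this is thin, so sequence a few grafts each way if unsure.

Infected cells seem to regenerate poorly, so halve your leaf editing frequency. Divide the number of edited plants you need by that fraction, then add spares.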